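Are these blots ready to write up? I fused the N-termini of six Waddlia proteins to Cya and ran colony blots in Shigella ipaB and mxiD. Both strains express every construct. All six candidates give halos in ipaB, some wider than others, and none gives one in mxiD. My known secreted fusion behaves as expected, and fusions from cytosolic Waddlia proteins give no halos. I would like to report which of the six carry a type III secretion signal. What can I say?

You can report a signal for all six from the plates you have.

Colony blots cause trouble when a candidate gives no halo. An expressed fusion can be secreted without producing one, so a blank result has to be followed by an immunoblot of pellet and concentrated supernatant from liquid culture, with release judged against expression. But each of your candidates gave a halo in ipaB and none in mxiD. You have no blank candidate to explain, and that pattern is enough for a positive call.

Go ahead with ordinary scoring:

1. Put the ipaB and mxiD images for each construct side by side at matching exposure. The halo in the constitutive secretor shows release, and its absence in the deficient strain ties that release to the type III apparatus.
2. Include your expression data. They show that the mxiD colonies made the protein, which makes the comparison meaningful.
3. Show the known secreted fusion and the cytosolic fusions in the same figure. The latter support the specificity of halos for proteins from your organism, although a few controls cannot give a precise false-positive rate.
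4. Enter "signal" for each candidate, and name the colony blot as the supporting assay.
5. Keep the calls qualitative. Halo width also depends on how much protein a colony makes, so it does not rank signal strength.

In the text, say that these six N-termini are recognized by the Shigella type III secretion system. Whether Waddlia delivers the full-length proteins into host cells is a separate question, since a protein can pass this test and still be detected only inside its native bacterium. That claim would need its own evidence, but the one you want to make needs no further experiment.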